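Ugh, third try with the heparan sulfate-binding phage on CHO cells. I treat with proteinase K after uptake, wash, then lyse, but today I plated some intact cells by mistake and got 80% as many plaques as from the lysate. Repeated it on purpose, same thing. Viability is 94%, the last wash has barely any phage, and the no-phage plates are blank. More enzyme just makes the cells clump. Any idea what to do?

Most likely, much of your recovered phage is still on the outside of the cells, where it survives proteinase K and can infect the plating bacteria. Capsids often tolerate more protease than cells do, so I would displace the phage with heparin, which occupies its binding sites and lets you wash it away.

A clean last wash only shows that nothing is coming off, and 6% dead cells are unlikely to explain 80% of the count. The other real possibility is that intact cells burst during plating, since bacterial medium and warm top agar are hard on them, releasing phage that really was internalized.

You can separate these in one experiment. Bind phage to one set of cells on ice, let another take it up at 37°C, then digest both and plate each intact and lysed. High counts from the cold cells mean surface phage is surviving. If those are low and only the warm cells give plaques when plated intact, rupture is the likely explanation and your assay may be fine.

In the same run, test how well heparin strips your phage, with and without the digest. Lift the cells with EDTA to expose phage trapped beneath them, wash three times for five minutes in cold PBS containing about 1 mg/mL heparin, then five times in plain PBS. For the digested set, keep your original enzyme dose, mix gently in suspension and stop with 1 mM PMSF. Wash and move to a fresh tube before lysis. If heparin alone clears the cold cells, drop the protease.

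The clumping is probably DNA from damaged cells and can shelter phage, so try a brief DNase I treatment, about 20 µg/mL with magnesium, after washing out the EDTA and before any protease.

Also digest some free phage under your exact conditions and titer it, especially if you digest in the cold. If yours survives and is M13, try subtilisin at about 3 mg/mL. If the cold background persists, try more heparin or more rounds, then heparinase III. Keep two brief washes in cold glycine at pH 2.2 with 0.5 M NaCl as a last resort, checking both removal and cell condition, since acid can damage cells while leaving phage bound.

I would trust the lysate counts once the cold control is below about a tenth of the warm sample. Keep plating identically treated intact cells in every assay, and subtract their titer once it is a small fraction of the lysate's.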